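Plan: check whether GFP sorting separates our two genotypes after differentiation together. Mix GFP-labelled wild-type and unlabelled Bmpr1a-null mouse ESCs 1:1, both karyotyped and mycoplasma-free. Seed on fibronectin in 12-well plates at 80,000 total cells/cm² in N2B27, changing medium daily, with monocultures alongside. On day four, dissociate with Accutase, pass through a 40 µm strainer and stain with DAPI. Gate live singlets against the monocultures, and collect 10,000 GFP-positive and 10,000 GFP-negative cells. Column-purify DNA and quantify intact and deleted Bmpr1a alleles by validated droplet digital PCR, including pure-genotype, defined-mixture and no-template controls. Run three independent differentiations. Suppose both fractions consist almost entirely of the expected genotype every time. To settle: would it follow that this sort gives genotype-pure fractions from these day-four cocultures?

Fluorescence could misreport genotype here in several ways. Wild-type cells might silence GFP as they differentiate and fall into the negative gate. Null cells might acquire fluorescent material from their neighbours, or pass through the sorter attached to a green cell. Gates drawn on monocultures might also fit poorly if coculture changes cell size or autofluorescence. However, each of these would put the wrong allele into a collected fraction, and you are measuring those alleles directly in cells sorted from the actual cocultures. The supposed result would show that none contributes much.

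The next question is whether the DNA assay could conceal contamination. The intact and deleted alleles might amplify with different efficiencies, but endpoint droplet counting is fairly tolerant of that, and the defined mixtures would expose a meaningful bias. Both alleles are detected positively, so failed amplification cannot masquerade as a pure null fraction. Column losses should affect the two genotypes similarly. Ten thousand cells contain roughly 60 ng of DNA, enough to detect contamination of around one percent even after substantial losses. Differences in cell cycle could make allele fractions depart from cell fractions, but even a twofold difference in DNA content could not make a substantially mixed population look nearly pure.

Competition or unequal survival during dissociation could change the ratio of genotypes by day four, and the gates might exclude dim cells. These would affect yield and how well the fractions represent the whole culture, but your claim concerns only the identity of the collected cells. DNA released from dead cells should be heavily diluted during sorting, and would tend to make the fractions look less pure.

Yes, I would accept the conclusion and go ahead as planned. With that result in all three differentiations, I am confident that the risk of appreciable cross-contamination is low, and that this sort gives essentially genotype-pure fractions from these day-four cocultures, within the detection limit of the assay.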